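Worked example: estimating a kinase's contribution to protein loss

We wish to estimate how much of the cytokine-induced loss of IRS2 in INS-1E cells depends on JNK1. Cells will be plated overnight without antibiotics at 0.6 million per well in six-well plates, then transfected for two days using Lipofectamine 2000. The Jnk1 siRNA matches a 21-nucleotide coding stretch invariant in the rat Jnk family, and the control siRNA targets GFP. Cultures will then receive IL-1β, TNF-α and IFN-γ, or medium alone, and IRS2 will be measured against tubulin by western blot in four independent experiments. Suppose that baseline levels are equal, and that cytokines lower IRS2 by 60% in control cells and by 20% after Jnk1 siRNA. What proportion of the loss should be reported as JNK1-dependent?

The tempting calculation is (60 − 20)/60, or two-thirds of the loss. Assigning that to JNK1 requires the two sets of cultures to differ only in JNK1. Your GFP siRNA accounts for the lipid, the transfection period and the presence of a short duplex, and equal baselines make the percentage losses comparable. It cannot cancel anything that depends on the sequence of the Jnk1 siRNA.

That sequence is the difficulty. A 21-nucleotide stretch that is invariant across the rat Jnk family is also present in Jnk2 and Jnk3, so all three transcripts are perfect targets. Their knockdown may differ somewhat with accessibility and protein turnover, but you should expect every expressed isoform to fall. A blot showing loss of JNK1 alone would look reassuring without revealing this.

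For the attribution to survive, JNK2 and JNK3 would have to be absent or irrelevant to IRS2 loss. Insulin-producing cells such as INS-1E express them, and the isoforms share upstream activators and many substrates, so neither assumption is safe. They can also have opposing effects in beta cells, which means two-thirds is not even a secure upper limit for JNK1. The same result could arise if JNK1 accounted for all of the protection or none of it.

You therefore cannot report a JNK1-dependent proportion from this experiment. Once knockdown is confirmed, you can say that an siRNA targeting the JNK family prevented about 67% of the cytokine-induced IRS2 loss, or 40 of the 60 percentage points. The remainder could reflect residual JNK or other pathways. To isolate JNK1, repeat the experiment with two independent siRNAs against sequences unique to Jnk1, and show that JNK1 falls while JNK2 and JNK3 are preserved. Restoring the loss with siRNA-resistant JNK1 would strengthen the assignment.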